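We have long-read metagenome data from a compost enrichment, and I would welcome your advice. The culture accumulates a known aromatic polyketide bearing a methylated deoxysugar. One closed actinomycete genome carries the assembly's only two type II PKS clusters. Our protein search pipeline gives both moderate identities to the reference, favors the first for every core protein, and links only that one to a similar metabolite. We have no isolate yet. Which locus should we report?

Search the entire assembly by tblastn for the enzymes that build, methylate and attach that sugar. If they group in the second locus with a complete minimal PKS, report it as the putative source of the whole molecule, backbone included. Conserved core proteins mainly reveal lineage, so the real source can score lower everywhere and lack the metabolite link. If neither locus stands out, leave the origin unresolved.

Evidence for this is sparse and varies between labs. Check both loci's transcripts in producing and nonproducing enrichments, then knock out and complement once you have an isolate.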